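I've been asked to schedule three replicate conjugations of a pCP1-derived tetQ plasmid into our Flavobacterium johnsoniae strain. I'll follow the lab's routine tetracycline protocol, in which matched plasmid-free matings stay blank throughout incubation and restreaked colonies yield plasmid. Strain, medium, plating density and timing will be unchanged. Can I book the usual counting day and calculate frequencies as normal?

I'd be turning a count of drug survivors into a count of transfers. That goes wrong when cells survive without receiving anything, because they swell the numerator. I remember that F. psychrophilum can do this on tetracycline TYES, giving hundreds of false positives by days 6–7 with an empty donor. The cause is unknown, and a gentamicin marker gives clean selection there in 3–4 days.

For that to distort my figures, though, recipients without plasmid would have to form colonies under our conditions. The routine control tests precisely that and stays blank, and our colonies contain the plasmid. Those are the grounds for keeping tetracycline. I'll book the normal day, run all three matings by the existing protocol, and calculate transconjugants per viable recipient as usual.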